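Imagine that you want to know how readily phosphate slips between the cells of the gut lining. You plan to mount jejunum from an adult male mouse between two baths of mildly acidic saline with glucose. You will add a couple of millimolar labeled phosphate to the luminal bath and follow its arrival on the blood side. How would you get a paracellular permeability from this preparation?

Dividing that flux by concentration would overestimate it. At 2 mM and pH 6, this tissue passes more phosphate toward the blood than toward the lumen. A carrier is the likely reason, though I would favor voltage if clamping alone erased the difference. Carriers saturate while diffusion keeps climbing, and at 70 mM the two directions are similar. Choose 70 mM, then. If you must work lower, clamp matched pieces to 0 mV, reverse both gradient and label in one, and call the flux mostly passive only if they agree.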